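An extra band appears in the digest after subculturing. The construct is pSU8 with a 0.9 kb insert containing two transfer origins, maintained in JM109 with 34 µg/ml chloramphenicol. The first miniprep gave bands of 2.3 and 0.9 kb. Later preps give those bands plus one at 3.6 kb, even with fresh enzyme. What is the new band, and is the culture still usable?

The likely cause is a mixed population in which some backbones have gained IS10, since 2.3 + 1.3 = 3.6 kb. Singly cut plasmid would run at 3.2 kb. JM109 can harbour IS10 despite its listed genotype. With a troublesome insert, ordinary chloramphenicol doses can select for its insertion just ahead of cat, probably through increased resistance. Tightening selection should therefore enrich the unwanted form, while insert sequencing will show nothing wrong.

Set the culture aside and retransform with the first miniprep. Most importantly, use about 10 µg/ml from the first plate through every broth culture, going higher only if untransformed JM109 grows. Freeze an unaffected clone promptly.

Verify the diagnosis by PCR across the cat promoter, followed by sequencing for IS10 between 9 bp direct repeats. Screen replacements with enzymes that leave IS10 uncut.

The low dose rests on limited evidence and is no guarantee. To test it, dilute cultures 1:1000 daily for six days at 10 and 40 µg/ml, comparing daily preps with the original DNA and a stable plasmid.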